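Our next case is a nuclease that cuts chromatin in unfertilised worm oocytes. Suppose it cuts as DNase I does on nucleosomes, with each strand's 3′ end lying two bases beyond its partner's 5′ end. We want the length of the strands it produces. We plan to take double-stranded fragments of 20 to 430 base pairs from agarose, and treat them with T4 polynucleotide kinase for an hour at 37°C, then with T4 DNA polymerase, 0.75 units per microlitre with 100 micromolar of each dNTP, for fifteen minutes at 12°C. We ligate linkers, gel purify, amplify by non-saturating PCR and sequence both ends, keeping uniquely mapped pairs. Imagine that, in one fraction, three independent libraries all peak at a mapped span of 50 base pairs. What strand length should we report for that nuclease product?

Your reads measure what survives end repair, so we need to follow the ends through each step. The kinase changes phosphorylation without changing length. T4 DNA polymerase fills in opposite 5′ overhangs, but removes 3′ overhangs with its exonuclease. Your fragments have a two-base 3′ overhang at each end, one on each strand. Each strand therefore loses two nucleotides while keeping its 5′ end, and the mapped span is just the original paired region. All three libraries share this offset, so their agreement cannot reveal it.

The polymerase could also chew into the duplex, but at 12°C with 100 micromolar dNTPs, resynthesis should hold the ends blunt, making further shortening of the peak unlikely. Gel extraction can lose short, AT-rich duplexes through melting, but that should mainly alter abundance and is unlikely to move a distinct peak.

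You should report 52 nucleotides, inferred from the 50-base-pair mapped span plus the two nucleotides trimmed from each strand's 3′ end. The original fragment covered 54 positions from tip to tip, but neither strand was that long. State that the correction assumes the two-base stagger, which you can check by sizing unrepaired material on a denaturing gel.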